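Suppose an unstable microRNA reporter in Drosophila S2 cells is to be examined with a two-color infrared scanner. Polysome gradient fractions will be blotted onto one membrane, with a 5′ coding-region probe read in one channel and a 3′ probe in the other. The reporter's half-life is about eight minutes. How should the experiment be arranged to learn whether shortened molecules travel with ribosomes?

A quick scan of cells given only emetine could wrongly suggest that ribosomes carry nothing but intact reporter. In this system, fragments are faint while transcription continues.

Consider what fills a lane. Transcription supplies full-length molecules, L. Decay converts them into fragments, F, which are destroyed in turn. An exposure chosen for L shows F poorly whenever F/L is small. Cut off the supply, and L falls by about half in one half-life while the surviving transcripts keep feeding F. The ratio could then rise.

That argument is the probable explanation for a known effect: fragments become prominent when a short transcription block precedes emetine. They might also build up against arrested ribosomes, and the share formed during emetine treatment remains open.

The reasoning suggests waiting long enough to deplete L, but not so long that little RNA remains. A workable choice here is eight to ten minutes of 5 µg/mL actinomycin D, followed by ten with 100 µg/mL emetine added. Treat a mutant-site reporter identically, expecting far fewer fragments. Then fractionate and score shorter species seen only in the 3′ channel.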